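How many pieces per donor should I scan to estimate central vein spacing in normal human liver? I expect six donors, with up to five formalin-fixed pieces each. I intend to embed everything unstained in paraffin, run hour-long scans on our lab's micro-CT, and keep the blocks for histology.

Your replicate calculation assumes that each scan detects its targets. Structures filled with something near their own density can go unseen, and repetition won't average away that bias. Wax probably masks liver features in this way, and every missed vein will inflate your spacing.

Labs disagree about paraffin, which at its best shows cells, so check yours first. Use a narrow core, a long acquisition, drift correction and phase retrieval, then match the veins to stained sections from that core.

If some are missing, freeze-dry fixed, unstained pieces and scan them dry. That should reveal the veins, and subsequent embedding still allows H&E and validated immunostains. Although the architecture largely persists, distances may shrink to two-thirds, so measure each piece before and after, and don't pool dried and wax measurements. Then set your replicate number from the between-piece variation in whichever preparation works.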